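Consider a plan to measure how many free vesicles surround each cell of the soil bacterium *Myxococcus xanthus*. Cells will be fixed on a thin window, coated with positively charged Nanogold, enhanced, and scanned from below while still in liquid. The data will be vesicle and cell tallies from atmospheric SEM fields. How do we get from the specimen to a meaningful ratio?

An object enters a tally only if it lies near the window and stands out from its surroundings. With every cell detected and no false particles, the observed ratio is pV/C, where V and C are the nearby vesicles and cells, and p is the fraction of vesicles recognized.

Sharp cells secure C but say nothing about p. In *Flavobacterium johnsoniae*, gold alone leaves vesicles indistinct. Since p is unmeasured, we cannot divide it out and must raise it.

In that species, modified NCMIR counterstaining after gold does so. Under a hood, wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. With water rinses between, use 2% osmium tetroxide/1.5% potassium ferricyanide in that buffer for 20 minutes, filtered 1% thiocarbohydrazide for 20, 2% aqueous osmium tetroxide for 30, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes.

Because *Myxococcus* could differ, image a vesicle-rich strain both ways. If vesicles emerge only with counterstain, and stained medium is particle-free, calculate your ratio from counterstained fields.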